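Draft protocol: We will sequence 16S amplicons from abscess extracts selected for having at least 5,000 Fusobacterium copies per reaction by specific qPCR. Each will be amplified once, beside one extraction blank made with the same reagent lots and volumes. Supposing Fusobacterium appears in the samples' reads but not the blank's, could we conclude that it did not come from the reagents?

Comments: This argues from absence in a lone control. Such arguments fail for contaminants near one copy per PCR, which enter some tubes and skip others by chance. That requires scarcity, however, and your target is abundant. Reagents delivering thousands of copies to each sample would not randomly deliver none to a matched blank. The ordinary reading holds.

1. Run the samples and the blank once each, as drafted.
2. Look for Fusobacterium in both sets of reads.
3. If only the samples contain it, report it as detected and not attributable to reagent background.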